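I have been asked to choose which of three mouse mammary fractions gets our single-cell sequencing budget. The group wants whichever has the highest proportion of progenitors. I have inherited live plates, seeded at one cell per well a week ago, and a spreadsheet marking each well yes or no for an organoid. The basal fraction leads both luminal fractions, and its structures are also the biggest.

This ranking could simply reflect clone size. Small clones escape notice, so a luminal fraction can appear about half as rich as it is. Before committing the budget, I will dissociate each well, including every one marked no, and replate it separately in a colony assay. Wells with little or nothing visible go in whole. I will rank the fractions by wells yielding colonies divided by wells assayed. Output per clone, meaning colonies divided by the fraction plated, gets its own column, since our choice depends on how common progenitors are.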